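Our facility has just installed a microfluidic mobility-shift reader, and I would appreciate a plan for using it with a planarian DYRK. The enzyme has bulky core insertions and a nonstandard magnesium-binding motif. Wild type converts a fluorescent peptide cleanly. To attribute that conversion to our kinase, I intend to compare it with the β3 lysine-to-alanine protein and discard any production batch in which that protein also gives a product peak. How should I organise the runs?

A product peak from a lysine mutant can be the mutant's own work. In a structurally unusual DYRK, something like half the normal rate may survive, so your rule could discard clean batches. The precedent is slim, and you should settle it directly.

Prepare additional variants in parallel: activation-loop tyrosine to phenylalanine, replacements of any unusual loop residues, a catalytic-aspartate substitution and a consensus version of the magnesium-binding motif. Carry a mock through the same purification.

Find an interval where wild-type conversion rises linearly. Read all preparations in one run at matched concentrations, with enough repeats to see a twofold change. Convert the rates to percentages using 100 × (variant − mock) / (wild type − mock).

If the lysine variant stays high while others approach mock, a contaminant common to the preparations is unlikely. Use a soluble, intact variant near background for future batch checks, and verify it on a natural substrate when possible. Keep that choice independent of cellular phenotypes, since a half-active variant can be strongly dominant negative and an inactive one silent.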